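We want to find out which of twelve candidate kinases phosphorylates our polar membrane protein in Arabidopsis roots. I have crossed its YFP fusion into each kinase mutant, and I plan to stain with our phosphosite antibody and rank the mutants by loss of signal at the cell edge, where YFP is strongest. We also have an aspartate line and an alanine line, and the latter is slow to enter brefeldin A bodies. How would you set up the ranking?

First establish where normal roots have signal to lose. The bright edge may be unphosphorylated, with modified protein passing briefly through the interior, so your ranking could sort noise. Give every genotype, including alanine and knockout controls, 10 µM brefeldin A for 30 minutes. If wild type gains specific signal in the bodies, rank by antibody-to-YFP ratio there. Should the antibody bind the aspartate protein, include that line to verify detection, since its phosphatase-proof epitope can stain edges that wild type leaves dark. Confirm hits biochemically, because the drug could itself induce phosphorylation.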